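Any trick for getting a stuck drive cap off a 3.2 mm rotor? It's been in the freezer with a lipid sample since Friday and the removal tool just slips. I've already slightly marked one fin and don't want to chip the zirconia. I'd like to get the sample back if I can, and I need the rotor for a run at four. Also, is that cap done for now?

Let it warm to room temperature for 20 to 30 minutes and dry it thoroughly. Frozen sample may be locking the cap, and condensation or lipid makes the tool slip.

1. Wipe the outside and the tool with a little ethanol, then grip the rotor with a clean nitrile glove.
2. Seat the tool fully at the joint and pull straight, over a tray. Don't lever or use pliers or a blade, as that chips the rim.
3. If it holds, dip just the cap end in liquid nitrogen for a few seconds and pull immediately, since the polymer shrinks more than zirconia. Wear a face shield, protect your hands and point it away, as caps can pop.
4. If two or three tries fail, ask the facility manager to sacrifice the cap, and borrow a rotor for four o'clock. If the bottom cap is removable, try that end first.

To recover the lipid, put the rotor open end down in a microcentrifuge tube and spin briefly at about 2,000 g.

I'd retire that cap, since even a nicked fin can upset spinning and a crash costs far more. Find a spare now, check the rotor rim under magnification, and test at low speed before your run. Any chip or crack rules the rotor out too.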